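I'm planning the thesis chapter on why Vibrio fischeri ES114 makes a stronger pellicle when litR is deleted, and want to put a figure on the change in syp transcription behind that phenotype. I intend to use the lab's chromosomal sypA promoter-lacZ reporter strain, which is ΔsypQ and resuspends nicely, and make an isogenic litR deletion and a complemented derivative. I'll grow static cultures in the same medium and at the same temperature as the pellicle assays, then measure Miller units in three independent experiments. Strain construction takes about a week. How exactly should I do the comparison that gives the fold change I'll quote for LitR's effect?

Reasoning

The figure is meant to describe transcription in cells making a stronger pellicle, so the reporter must reproduce that situation. Matching medium and temperature helps, and complementation addresses secondary mutations. Stable LacZ averages expression over time, which is acceptable if sampling is matched.

The harder issue is why the strain resuspends nicely. SypQ is needed to make the Syp polysaccharide, so both reporter strains will lack the cohesive pellicle being explained. In a static culture, that pellicle holds cells at high density near the air, changing oxygen supply, growth and signal accumulation. Interrupting polysaccharide synthesis might also affect envelope signaling. Any LitR effect that depends on those conditions could shrink or vanish in ΔsypQ, while a difference that remains need not have the same size as in ES114. Complementation and three replicates would not reveal this, because every strain would share the defect.

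Simply restoring sypQ introduces another problem. Clumps distort optical density and resist permeabilization, so ordinary Miller units could differ between strains with identical promoter activity. That can be handled at the assay stage, whereas the missing pellicle cannot. The direction of any background effect is uncertain, but the risk is substantial enough to justify a week of construction.

The quoted comparison should therefore use the same reporter in a sypQ-positive background, with parent, ΔlitR and complemented strains. Grow them statically and harvest each entire culture, pellicle included, at one preselected time when the phenotypes are diverging. Lyse thoroughly and normalize β-galactosidase activity to total protein. Calculate the mutant to parent ratio within each of the three experiments, then report the geometric mean with a confidence interval calculated on the log scale, alongside the complemented ratio. This gives the change in sypA promoter activity accompanying the phenotype, although it does not establish that the change causes it.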